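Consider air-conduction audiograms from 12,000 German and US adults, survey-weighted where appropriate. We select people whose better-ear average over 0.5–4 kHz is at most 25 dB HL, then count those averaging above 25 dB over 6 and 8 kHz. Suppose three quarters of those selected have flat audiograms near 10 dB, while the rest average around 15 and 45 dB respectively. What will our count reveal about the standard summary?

Let's put our two groups through both rules. Three quarters sit near 10 dB everywhere, so they pass the 0.5–4 kHz criterion and are not counted at 6 and 8 kHz. The remaining quarter pass at about 15 dB, but their high-frequency average of 45 dB is well over the line, so we count nearly all of them.

We might worry that the lenient 25 dB cutoff manufactures the mismatch. Someone with averages of 24 and 27 dB would be counted despite having an almost flat audiogram. For that to explain our result, though, much of the counted group would need to sit near the boundary. Ours sit 10 dB below it on one measure and 20 dB above it on the other. Tightening selection to 20 dB would keep most of them.

We could also ask about earphone placement and calibration, which are less reliable at 6 and 8 kHz. Those errors are roughly 5 to 10 dB, enough to move a few individuals but far too small to create a 30 dB slope.

So we should count about 25% of those selected, and the finding is real. The standard average labels these people normal while omitting a substantial high-frequency loss. It still summarises 0.5–4 kHz as intended, but a normal value does not establish normal hearing across the audiogram, so we should report the 6 and 8 kHz average alongside it.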